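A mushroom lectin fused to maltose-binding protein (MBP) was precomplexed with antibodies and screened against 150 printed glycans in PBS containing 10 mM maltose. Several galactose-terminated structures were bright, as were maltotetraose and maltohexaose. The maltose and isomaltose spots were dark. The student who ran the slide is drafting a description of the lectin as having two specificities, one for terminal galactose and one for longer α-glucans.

Patterns like this arise when maltose displaces MBP from its weaker ligands but leaves it on tighter ones. Dense printing and antibody clustering probably help the tag hold on.

**1. Why doesn't 10 mM maltose guarantee that the signals belong to the lectin?**

Competition weakens single-site affinity by a finite factor, 1 + [competitor]/Kd. For maltose, with a Kd near 1 µM, that is about 10,000, which can be insufficient on maltodextrin spots. Maltotriose, at about 0.16 µM, gives roughly 60,000.

**2. How should the screen be repeated?**

Preincubate for 15 minutes with 10 mM maltotriose, keep it present during binding, and add 1 mM to each wash. The wash level is less well established, so check it using MBP alone at matching molarity and detection, with and without competitor. Use an antibody that recognizes ligand-bound MBP. The tag's maltohexaose signal should disappear.

**3. What could the student claim if only the galactosides remain?**

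Those positive in every replicate and negative with blocked MBP count as lectin ligands. The second specificity is unsupported, although excluding it requires changing or removing the tag, because maltotriose could also block a real glucan site.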